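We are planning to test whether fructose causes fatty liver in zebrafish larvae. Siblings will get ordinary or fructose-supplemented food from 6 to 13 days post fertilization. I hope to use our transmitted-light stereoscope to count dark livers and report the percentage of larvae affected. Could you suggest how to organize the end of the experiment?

The natural first move is to count on day 14, but that could underestimate the effect. With 4% cholesterol over the same feeding period, about a quarter to a third of zebrafish livers look clear that day, regardless of a 24-hour fast. After 48 hours without food, nearly all are dark and controls remain clear. Whether fructose follows this pattern is something you will have to test.

Start with one clutch on both diets and end all feeding on day 13. Image half of each group 24 hours later and the remainder at 48 hours. Hold exposure and white balance constant, conceal the diet from the scorer, and record liver mean gray value divided by that of nearby muscle.

Next, stain those larvae with Oil Red O. On a different diet, you need to establish that dark livers contain excess lipid and see whether clear ones do too. If opacity tracks the stain, use the time that picks out the most fatty livers with controls still clear. Otherwise, base your fructose percentages on staining.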